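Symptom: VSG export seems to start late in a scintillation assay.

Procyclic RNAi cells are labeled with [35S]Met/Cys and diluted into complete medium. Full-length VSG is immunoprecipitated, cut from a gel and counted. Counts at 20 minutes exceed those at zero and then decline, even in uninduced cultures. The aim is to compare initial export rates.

The cells may still be incorporating label, which can last half an hour in some such lines and conceal export. Count the released fragment too, since a growing combined total points to this cause. Repeat with cycloheximide already in the warm chase medium, testing 10–100 µg/mL final for the lowest dose that holds the total steady. Treat induced and uninduced cells alike, and chill the zero sample immediately. Deleting the early counts would discard the very interval you need. Check later decay against untreated cells, because the drug could affect transport.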